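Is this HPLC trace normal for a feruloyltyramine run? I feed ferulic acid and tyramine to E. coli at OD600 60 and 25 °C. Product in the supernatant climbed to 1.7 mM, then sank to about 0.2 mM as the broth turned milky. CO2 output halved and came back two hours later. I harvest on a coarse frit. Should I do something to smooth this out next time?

Best answer: That trace arises because product accumulates beyond its solubility until it nucleates and precipitates. A passing dip in respiration is expected too. Leave both alone, and vacuum-filter the fresh broth through 16–40 µm sintered glass.

Seeding with pure or crude product would flatten the peak, but it tends to block the frit. Respiration may recover more readily, yet it still dips, and you gain no titer. Support for this is limited, so if you ever try seeds, compare filtration time and recovery with an unseeded batch.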